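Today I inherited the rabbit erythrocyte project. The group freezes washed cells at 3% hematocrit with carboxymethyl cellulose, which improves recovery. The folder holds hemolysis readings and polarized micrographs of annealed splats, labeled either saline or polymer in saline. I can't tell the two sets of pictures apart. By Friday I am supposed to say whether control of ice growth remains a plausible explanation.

What strikes me is that none of these wafers contained erythrocytes. If the polymer inhibits recrystallization only in their company, the pictures would look exactly like this.

I need four groups, so I'll remake both solutions and add washed cells with and without polymer at its protective dose. Without the cells-only group, I could mistake simple obstruction for a joint effect. I'll match hematocrits at 1%, 3% and 8%. The 3% result matters most, since activity only at 8% would not explain our recovery.

For three independent preparations, I'll splat 6 μL onto glass at −78 °C, hold it at −8 °C for 20 minutes, and average the ten biggest grains per field. I'm looking for a polymer-to-control ratio with cells that sits clearly under both one and the cell-free ratio. The interaction in a two-way analysis of variance on log size will test the difference.

The precedent is thin, so I may find nothing. I'll cross-check with sucrose sandwiches. Even a positive result will only let me say that inhibition may contribute.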